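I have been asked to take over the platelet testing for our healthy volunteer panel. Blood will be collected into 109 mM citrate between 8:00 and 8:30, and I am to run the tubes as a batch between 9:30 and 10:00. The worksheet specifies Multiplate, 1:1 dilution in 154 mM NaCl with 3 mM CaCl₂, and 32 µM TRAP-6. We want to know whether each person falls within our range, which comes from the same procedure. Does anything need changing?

The diluent is worth a moment's thought, since its effect on citrated blood depends on how old the sample is. If I were adding TRAP about five minutes after the draw, calcium would give around 20 units less than plain saline. In that case I would wait, or use plain saline with a separate range if waiting were impossible.

So how old will my tubes be? The shortest possible gap is 8:30 to 9:30, or 60 minutes. The longest is 8:00 to 10:00, or 120 minutes. Every tube falls within the usual window of 30 to 120 minutes, where calcium does what I would expect of it and gives about 20 units more than plain saline.

The early reversal therefore has no bearing on this batch. Dropping the calcium would only lower my readings and break the match with our range.

I will note the draw times, run the oldest tubes first so that none passes two hours, and follow the worksheet as written.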